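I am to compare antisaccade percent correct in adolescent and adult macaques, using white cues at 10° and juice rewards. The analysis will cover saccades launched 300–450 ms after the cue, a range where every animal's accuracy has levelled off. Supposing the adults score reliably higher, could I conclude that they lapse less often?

I would be giving one cause to a difference in an average. That goes wrong when success depends on time taken, because a group can then score better just by answering later. In antisaccade gap tasks, the cue can capture saccades launched about 100 ms after it, so an overall score blends capture, lapses and timing. Labs' results are mixed, which is why one checks where accuracy flattens in one's own subjects.

But that is already known for these animals. My whole window lies on the plateau, where answering later gains nothing and errors are mostly lapses. I'll calculate ordinary percent correct for each monkey, and read a higher adult score as fewer lapses.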